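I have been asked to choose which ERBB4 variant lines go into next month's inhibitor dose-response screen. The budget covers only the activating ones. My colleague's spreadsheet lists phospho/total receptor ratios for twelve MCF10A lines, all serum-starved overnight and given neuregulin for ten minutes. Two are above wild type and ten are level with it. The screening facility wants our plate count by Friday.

Booking only two lines could exclude real activators, since those can resemble wild type after a brief pulse. The count must stay provisional.

I'll grow the other ten as for a growth assay: eight days without EGF, in 10% serum, with and without continuous 50 ng/mL neuregulin-1β, beside wild type and the known activator S303F. Then I'll blot and divide each phospho/total ratio by wild type's in matching medium. Anything reproducibly higher joins the screen. Before dropping any line, I need S303F to have separated and a second cell model to agree.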